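Someone tracking radiolabelled cells by PET would naturally assume that a radioactive knee contains those cells. But dying cells shed their radioactive metal, which lodges in bone and inflates the apparent number of arrivals.

Immunologists meet a similar difficulty when natural killer cells touch activated T cells and acquire their marker, CD3. Sorting by that marker then misfiles them. In both cases, the identifier has left its owner and remains detectable.

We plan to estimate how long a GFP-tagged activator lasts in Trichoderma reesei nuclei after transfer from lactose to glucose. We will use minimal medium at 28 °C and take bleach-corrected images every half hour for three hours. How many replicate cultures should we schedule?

The activator corresponds to the injected cell, and GFP to the shed metal or borrowed marker. GFP can outlive the degraded activator and apparently remain nuclear, so steady nuclei with dark cytoplasm can conceal a decline. More imaging replicates would only tighten an overestimated lifetime. Plan replication around a measurement of intact protein.

1. Pilot three independent cultures, freezing biomass immediately at every imaging time.
2. Extract cold with protease inhibitors, and blot about 20 µg per lane with anti-GFP, retaining the 27 kDa region.
3. Divide the full-length signal by all GFP-specific bands. If this fraction falls, use the loading-normalized full-length band, from nuclear fractions for nuclear claims.
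4. Set the final replicate number from that band's variation between cultures.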